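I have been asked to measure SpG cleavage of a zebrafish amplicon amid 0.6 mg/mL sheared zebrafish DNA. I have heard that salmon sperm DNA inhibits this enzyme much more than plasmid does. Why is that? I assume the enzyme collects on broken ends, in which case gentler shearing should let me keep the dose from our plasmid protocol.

The effect is clear: at that mass, SpG cuts slowly with plasmid and undetectably with salmon DNA. My explanation is only a hypothesis. Ends and sequence diversity might add binding sites, but single strands or a contaminant would fit too, so I cannot count on gentler shearing.

I'll compare my zebrafish preparation with equal-mass plasmid and no competitor at 1, 10 and 120 minutes, recording the fraction of total target cut as well as speed. If they diverge or nothing cuts, I'll try stepping each DNA down separately before choosing a dose.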